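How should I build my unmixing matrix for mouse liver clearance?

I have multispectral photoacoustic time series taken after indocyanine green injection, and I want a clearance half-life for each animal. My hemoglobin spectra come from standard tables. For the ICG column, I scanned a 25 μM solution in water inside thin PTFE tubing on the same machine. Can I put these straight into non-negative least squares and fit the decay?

**Best answer:** Validate that ICG column before fitting anything. In water, the dye coats PTFE and probably aggregates, giving a bright rim, more similar band heights and a redshift of around 20 nm. A mismatched column can trade signal between ICG and hemoglobin, biasing your half-lives.

Rescan it with water, copper sulfate and nickel sulfate in matching, equally lit tubes. Match the absorbers' peak absorbances and record their cuvette spectra, A. Look at the slices first. A dye rim beside filled sulfate discs signals adsorption, whereas rims on all three suggest bandwidth or reconstruction.

Take background-subtracted means S, including the walls, and apply P(λ) = S(λ) × A_copper(λ) / S_copper(λ). If nickel recovers its cuvette shape while the rimmed ICG stays shifted, discard your column.

Albumin also moves ICG to about 800 nm, so a plausible peak cannot validate it for blood. Try a serum-like medium, accepting the result only if the tube appears filled and matches that preparation's cuvette spectrum. This remedy needs testing, and the 20 nm estimate is too weakly established to use as a correction.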